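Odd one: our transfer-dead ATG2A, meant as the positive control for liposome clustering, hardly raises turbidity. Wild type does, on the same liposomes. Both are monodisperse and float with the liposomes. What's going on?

My best bet is that the mutant has lost one of its two membrane contacts. Transfer-dead ATG2A mutants may also tether poorly, though how often and how badly is uncertain, so yours needs checking. Flotation needs only one binding site, whereas clustering needs the protein to hold two liposomes at once. Mutations in the groove, especially multiple charged substitutions near the N terminus, could disturb that tip while the C-terminal amphipathic helices still bind. The protein would remain monodisperse and float normally.

The second possibility is that it simply binds more weakly, or less protein is present than you think. Flotation with excess lipid can hide a substantial affinity difference. Check both stocks on one gel for concentration and clipped ends, then titrate them from about 25 to 400 nM in matched buffer. Recovery at higher concentrations points to weaker tethering, though it won't tell you which contact is affected.

Third, the wild-type signal may include more than tethering, since fusion or changes in vesicle size also alter scattering. I'd test this first because it is quick. Once turbidity plateaus, add proteinase K at about 0.1 mg/ml and confirm digestion on a gel. A return to baseline supports protein bridges and a real tethering defect in the mutant. A persistent signal suggests fusion or irreversible aggregation, so the mutant could be tethering normally below your detection limit.

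To measure bridging directly, immobilise biotinylated liposomes on streptavidin beads and ask whether each protein captures a second, fluorescent population. Include a no-protein control and titrate so that saturation cannot hide a defect. Use a nonexchangeable label, such as encapsulated dye, so that lipid transfer cannot masquerade as capture. If the mutant fails, compare flotation of wild-type and mutant N-terminal fragments, or see whether anchoring its N terminus through a His tag to nickel-lipid liposomes restores clustering.

For now, use streptavidin with liposomes containing 1 to 2% biotinylated lipid as your positive control, titrating it because excess suppresses bridging. Until the mutant is shown to tether, its transfer defect can't be attributed solely to a blocked groove, since weaker tethering itself reduces transfer. Any failure to rescue cells could likewise reflect either activity. To separate them, you may need a mutant with fewer substitutions, farther from the tips.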